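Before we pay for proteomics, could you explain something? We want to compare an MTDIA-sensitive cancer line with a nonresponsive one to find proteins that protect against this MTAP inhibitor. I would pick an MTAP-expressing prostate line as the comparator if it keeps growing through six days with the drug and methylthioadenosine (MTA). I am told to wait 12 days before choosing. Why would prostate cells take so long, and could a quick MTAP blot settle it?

With added MTA, prostate lines look resistant at six days yet respond to nanomolar MTDIA by day 12, so your comparator could be sensitive. The cause is unsettled. MTAP protein rises early and may compensate, but slower division or larger polyamine reserves could also explain the lag. Neither a blot nor your faster line can set the duration.

Waiting works regardless. Run 100 nM MTDIA plus 20 µM MTA against MTA alone, refreshing every 48 hours and replating every four days. Expect clearly fewer cells with the combination on day 12, and in that case choose another comparator before ordering proteomics.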